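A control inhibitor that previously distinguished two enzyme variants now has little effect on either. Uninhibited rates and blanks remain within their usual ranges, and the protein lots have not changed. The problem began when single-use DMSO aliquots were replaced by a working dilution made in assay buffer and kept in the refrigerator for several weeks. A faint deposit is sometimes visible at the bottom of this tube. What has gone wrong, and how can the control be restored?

The inhibitor has most likely come out of solution, so the wells are receiving far less than the nominal dose. Many compounds that dissolve readily in DMSO precipitate slowly in cold buffer, which would explain the deposit. Adsorption to the tube or chemical breakdown over several weeks may have contributed, but the remedy is the same. Normal uninhibited rates and unchanged protein lots give little reason to suspect the enzymes.

To restore the control:

1. Retire the refrigerated dilution. Warming or sonicating may clear the deposit, but the concentration would remain uncertain.
2. Thaw an unused DMSO aliquot, bring it to room temperature before opening, mix it and check that it is clear. If none remain, make a new stock from powder, typically at 10 mM if solubility allows.
3. Make intermediate dilutions in DMSO and add them to buffer just before use, mixing promptly. Keep final DMSO at the previously validated level, usually 1% or less, in all wells.
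4. Test both variants with fresh inhibitor, the old dilution and vehicle on one plate, using the original concentration and preincubation time. If only the fresh material distinguishes them, the stored dilution was the cause.
5. Run a short dilution series alongside to confirm that potency matches earlier results, then return to single-use DMSO aliquots, tightly capped at −20 °C or below.

If the fresh dilution also fails, check the dilution arithmetic and look for cloudiness as it enters the buffer. An aqueous intermediate can precipitate even when the final concentration is soluble, in which case add the DMSO stock directly to the assay mixture. Next, try new powder or check the stock by LC-MS.

Any variant assignments that relied on the refrigerated dilution should be repeated, since a weakened control can make the sensitive variant look resistant. If the buffer dilution was introduced to avoid pipetting tiny volumes, aliquots at 100 times the final concentration in DMSO are a convenient replacement.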